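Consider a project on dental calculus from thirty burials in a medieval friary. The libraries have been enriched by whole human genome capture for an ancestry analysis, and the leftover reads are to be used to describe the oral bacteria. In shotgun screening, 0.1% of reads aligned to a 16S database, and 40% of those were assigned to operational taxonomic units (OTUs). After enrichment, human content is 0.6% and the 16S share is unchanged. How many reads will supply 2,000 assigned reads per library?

The screening figures suggest five million, but the budget should be about ten million. Capture can roughly halve the fraction of apparent 16S reads assigned to OTUs in calculus, even while human content stays below 1% and the 16S share holds. Longer human fragments do not signal better assignment either. The cause of the loss is unknown.

1. Estimate assigned reads as N × p × r. Here N is the captured library's 16S count, p is the shotgun assignment rate, and r is the captured rate divided by the shotgun rate. Begin with r = 0.5 for calculus. Five million reads then give 5,000 × 0.4 × 0.5 = 1,000 assigned reads.

2. Double the shotgun depth to compensate. Dentin, with a starting r of 0.15–0.3, may never give enough reads to profile.

3. Determine r locally by sequencing several libraries before and after capture and processing both sets identically. Tabulate the 16S share and the assignment rate separately, since the first can conceal a fall in the second.

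4. Examine duplication before buying more reads. Capture can raise it by tens of times, and extra copies add no information. If assignment has fallen, search the rejected reads for host matches, low complexity, and chimeras.

5. Set the rarefaction depth from assigned counts, and compare each pair at that depth. Phylum proportions should remain similar despite the smaller yield. Finer ranks, diversity measures, and functional profiles each require validation before captured and shotgun data are pooled.

These starting factors rest on limited evidence from a single round of one RNA-bait protocol. They are untested for mitochondrial capture, SNP capture, and other protocols, so the value from step 3 should replace them once it is available.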